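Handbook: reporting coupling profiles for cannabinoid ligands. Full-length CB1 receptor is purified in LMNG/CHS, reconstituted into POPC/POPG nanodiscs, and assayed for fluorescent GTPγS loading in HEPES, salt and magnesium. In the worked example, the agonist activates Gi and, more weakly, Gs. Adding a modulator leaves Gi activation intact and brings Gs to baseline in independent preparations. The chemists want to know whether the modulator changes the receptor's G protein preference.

Analyze the data as usual and, if the routine checks pass, report that the modulator favors Gi over Gs. A vanished response needs repeating in lipid when it was measured in detergent, because micelles can suppress one coupling while sparing others. This receptor was assayed in nanodiscs, so it already had a bilayer when the response disappeared.

1. Confirm that the assay ran well below the temperature at which half of the receptor's ligand binding survives 30 minutes. A receptor that decays during the run can lose its weakest signal first.

2. Assemble the results for each G protein with vehicle, agonist, modulator and both ligands. The modulator-only wells reveal whether it has activity of its own.

3. Check the titrations for saturation and confirm that solvent was matched across wells. Lower agonist occupancy could otherwise hide a weak Gs response while leaving a strong Gi response visible.

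4. Compare each condition with the ligand-free nanodisc baseline using Dunnett's test, which allows for several comparisons with one control. Count independent preparations as the replicates.

5. Estimate the difference between agonist alone and the combination for each G protein, with a confidence interval. A response that merely stops being significant has not been shown to fall.

6. State the result with its conditions: "In POPC/POPG nanodiscs, the modulator suppressed agonist-driven Gs activation and preserved Gi activation." No detergent caveat or additional bicelle experiment is needed, because LMNG served only to prepare the receptor.

7. If the project goes on to make claims about cellular signaling, measure the pathways in cells with the ligands separately and together. Cells differ in G protein abundance and regulation, so that is a further question, and the biochemical finding can go to the chemists now.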